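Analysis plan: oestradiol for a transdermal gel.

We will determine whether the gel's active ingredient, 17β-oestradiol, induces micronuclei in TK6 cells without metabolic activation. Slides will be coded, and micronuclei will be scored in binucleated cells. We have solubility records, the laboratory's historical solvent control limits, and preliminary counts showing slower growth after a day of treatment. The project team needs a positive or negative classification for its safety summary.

No negative classification will be issued without a 48-hour exposure. Oestradiol can leave micronucleus frequency unchanged after one day, even at cytotoxic concentrations and with recovery afterwards. Arrested cells may need longer to divide in its presence, although that mechanism is unproven.

1. We will seed 100,000 cells/mL the day before dosing and run exposures of 4, 23 and 48 hours together, each with time-matched controls. The shortest covers responses to brief, high concentrations.

2. Every exposure will end with washout, followed by 23 hours in 4.5 µg/mL cytochalasin B. Harvests will therefore fall at 27, 46 and 71 hours. We will keep densities below one million cells/mL and log all dilutions.

3. Parallel cultures without cytochalasin B will provide the toxicity measure. Doublings will be calculated as log2(final count/initial count), corrected for dilution, and relative population doubling as 100 × treated doublings/control doublings.

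4. Each arm's highest concentration will target 50% relative population doubling. Both longer arms will start with closely spaced concentrations up to about 75 µM, since a second day of oestradiol adds little toxicity.

5. Across three independent experiments, we will look for a significant, concentration-related increase exceeding historical control limits at acceptable toxicity. An increase in the 48-hour arm alone will be classified as positive, with its exposure time stated. A negative without metabolic activation will require every arm to be valid and negative.

6. We will retain samples from the end of exposure and check any negative by cell cycle distribution or p21 expression. Marked arrest will prompt a review of the schedule but will not count as genotoxicity.

The safety summary will justify exceeding the standard 1.5–2 cell cycles. It will also acknowledge that the supporting evidence is narrow and that 48 hours is not an established optimum, and will present the arms separately so readers can judge the effect of duration.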